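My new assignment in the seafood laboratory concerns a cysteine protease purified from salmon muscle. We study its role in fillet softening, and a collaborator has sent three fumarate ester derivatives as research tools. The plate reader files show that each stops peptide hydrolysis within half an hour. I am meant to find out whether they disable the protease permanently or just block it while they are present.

My first thought was to dilute as soon as hydrolysis stops. But these Michael acceptors could hold the protease in a releasable complex for hours before the irreversible step finishes, and I would mistake that for lasting reversibility.

I therefore need a 1-hour set and a 12-hour set, each containing 100 nM protease with 500 nM compound. Both sets need reversible and irreversible benchmarks and their own vehicle tube, so that ageing is not counted as inhibition. I will dilute everything a hundredfold into substrate near five times Km and express final rates as fractions of the corresponding vehicle rate.

Two negligible fractions mean irreversible on this timescale, and two similar, sizeable ones mean reversible for as long as I tested. A fraction that collapses overnight points tentatively to slow inactivation. Low values still need a check for upward curvature and native mass spectrometry with free compound removed.

I have no evidence that 12 hours suits a fish enzyme. I will confirm that it and the esters survive, add times if recovery keeps falling, and record the wait beside each verdict.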